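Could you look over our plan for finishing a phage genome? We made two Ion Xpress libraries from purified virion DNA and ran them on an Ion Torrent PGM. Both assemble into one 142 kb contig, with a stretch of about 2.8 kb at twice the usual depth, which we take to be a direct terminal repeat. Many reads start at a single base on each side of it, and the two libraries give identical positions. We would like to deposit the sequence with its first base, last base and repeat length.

Treat those two positions as candidates, and fix each by run-off Sanger sequencing. A pile-up shows where library fragments end. If terminal DNA is lost or underrepresented, the pile-up and the coverage step shift inward together, and a second library made the same way can repeat the shift. With this preparation, a convincing peak can sit about 75 bp inside the true end, even when the opposite end is exact.

1. Check that reads bridge the contig ends, since repeats usually collapse into an arbitrarily cut circle.
2. At every base, divide mean coverage over the next 100 bp by that over the previous 100 bp. Look for a local maximum above 1.8 followed by a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome mean.
3. Count read edges per position and keep the strongest peak near each boundary.
4. For both ends, design an outward-facing primer inside the repeat, 150–250 bp from the candidate. Sanger-sequence virion DNA directly, reading well past the prediction.
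5. Find where the signal roughly halves and an untemplated A appears. There the polymerase runs off one repeat copy, while the other copy continues into the genome. The base before that A is the terminus.
6. Recalculate the repeat length from the two confirmed ends.

If you must deposit first, write: "Both termini are approximate, and either could lie roughly 75 bp further out. The repeat length is a likely minimum." Do not calculate an error margin from peak width or agreement between libraries. A close relative with verified termini may reveal a shortfall in the meantime.

The evidence for the 75 bp figure is thin and the cause is unknown, so it is neither an upper limit nor an amount to add. Your own traces will show whether either end needs to move.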